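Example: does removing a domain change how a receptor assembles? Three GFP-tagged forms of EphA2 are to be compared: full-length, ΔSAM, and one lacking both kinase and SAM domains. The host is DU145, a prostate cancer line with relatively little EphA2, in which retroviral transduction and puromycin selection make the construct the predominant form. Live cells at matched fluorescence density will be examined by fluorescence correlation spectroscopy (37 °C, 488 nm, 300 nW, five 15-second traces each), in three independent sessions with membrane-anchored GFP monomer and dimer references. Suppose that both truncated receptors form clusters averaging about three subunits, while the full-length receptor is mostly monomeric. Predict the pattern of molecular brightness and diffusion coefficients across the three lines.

Let's start with what FCS assumes. It was developed for dilute fluorescent molecules moving freely through a small focus. Dividing intensity by the number of independently moving particles gives brightness, and the duration of the fluctuations gives diffusion. To count subunits in a cell, we need most of them to be labelled, mobile and unbleached as they cross the spot.

First, we could have invisible partners. Endogenous EphA2 could join clusters without adding light, but it would need to be comparable in abundance to the construct to erase much of the difference. Here the tagged form predominates. Some GFP is also dark, which compresses the ratios: if roughly 70% fluoresces, a dimer appears 1.7 times as bright as a monomer and a trimer 2.4 times. Our dimer reference calibrates that effect.

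Second, a membrane is slower and less uniform than a solution, so bleaching or drift could distort the correlation. However, 300 nW is gentle, and rough transit times of tens of milliseconds give us hundreds of crossing times per trace. On flat membrane with stable traces, we have suitable material. Matching fluorescence density also removes expression as an explanation: the same number of subunits is simply divided among fewer, brighter particles.

We therefore expect full-length EphA2 to have brightness near the monomer reference and the highest diffusion coefficient of the three. Both truncations should be similarly bright, above the dimer reference and roughly two to three times the monomer, with about a third to a half as many apparent particles. Both should diffuse more slowly than full-length, probably by tens of percent rather than threefold, because membrane diffusion depends only weakly on cluster size. Removing the cytoplasmic domains saves little drag, since the membrane dominates it, so the two truncations should have broadly similar mobility.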